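When two routes give one result, removing either can seem to do nothing.

Cells cultured in serum have their surface protein annexin A2 cut by two different enzymes. The products are almost the same size, so a blot looks much the same when one enzyme is blocked.

Arabidopsis leaves bleach where a silencing RNA spreads from veins. Mutants with impaired cell-to-cell movement still bleach, probably because sap and less affected channels carry the RNA. Neither band nor bleaching reveals its route.

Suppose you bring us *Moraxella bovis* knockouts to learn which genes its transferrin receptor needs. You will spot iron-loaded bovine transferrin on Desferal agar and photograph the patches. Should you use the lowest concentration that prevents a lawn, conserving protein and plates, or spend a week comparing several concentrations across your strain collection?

A patch is just as silent about its origin. Your receptor stands where the blocked enzyme or impaired channel stood, and iron released from transferrin could provide the alternative. Necessary genes would then look dispensable.

In the related *M. catarrhalis*, 20 µg/ml Desferal clears the background but lets cells lacking the receptor TbpA grow normally. For your species this is a suspicion, so take the week and include a receptor-null mutant. Start with 10–50 µg/ml, and accept only levels where the null fails and wild type grows strongly. Calibrate each protein separately. Test knockouts at both ends of your range, since severe chelation may make an accessory gene look essential.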